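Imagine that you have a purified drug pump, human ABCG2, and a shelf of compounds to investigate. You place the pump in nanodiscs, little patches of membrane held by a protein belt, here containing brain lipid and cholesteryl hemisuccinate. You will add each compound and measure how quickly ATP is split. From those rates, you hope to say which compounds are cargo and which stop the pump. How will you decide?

Most of you will say that cargo makes the pump work faster. Often it does, and 50 µM estrone-3-sulfate does so in these very discs. But topotecan is cargo too, and at 50 µM it slows them. Put the pump in liposomes, and the same dose speeds it up. So you cannot recognise an inhibitor just from a slower disc.

Why the reversal? Perhaps the bulkier drug delays closure of a pump that was already cycling rapidly. Perhaps the cholesteryl hemisuccinate is itself stimulating, and topotecan replaces it with a weaker push. That question is unsettled, as is how many other drugs do this.

Fortunately, you can act without the answer. When a compound slows your discs, repeat the measurement in liposomes, comparing liposomes with drug against liposomes without it. Each system needs its own baseline. Then use the enclosed space that liposomes give you, and ask whether more of the compound collects inside with ATP than without. Finding none is not decisive, since the assay needs validating for each compound. When ATP does drive it inside, call it cargo.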